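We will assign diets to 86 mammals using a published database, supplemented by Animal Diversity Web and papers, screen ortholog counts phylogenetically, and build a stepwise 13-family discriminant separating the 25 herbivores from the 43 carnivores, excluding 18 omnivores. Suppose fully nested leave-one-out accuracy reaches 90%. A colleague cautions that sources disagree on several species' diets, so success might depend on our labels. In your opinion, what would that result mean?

The important detail is that the classifier compares only the two ends of the dietary range. Sources commonly disagree over how much fruit makes a predator an omnivore, or how many insects do the same for a plant eater. They very rarely disagree over whether an animal is a herbivore or a carnivore. Choosing another source would therefore mostly move a few borderline species into or out of the analysis, leaving the cats, whales, cattle and horses where they were.

The margin is also large. An accuracy of 90% means about 61 of 68 species correct, against 43, or 63%, from always guessing carnivore. Each species is worth about 1.5 percentage points. Even if five disputed species all changed from successes to errors, accuracy would be roughly 82%, and merely dropping them would leave it near 89%. Refitting could change some of the selected families, but is unlikely to erase an advantage of 18 species. Labels assigned before screening also have no evident way of favouring the gene counts, and haphazard mistakes would tend to lower accuracy.

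I would therefore accept the result, and the disagreement between sources would not change my reading. Because selection was repeated within every fold, it means that copy numbers distinguish herbivores from carnivores about nine times in ten for held-out species from the lineages sampled, with a rough uncertainty of 80–95%.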